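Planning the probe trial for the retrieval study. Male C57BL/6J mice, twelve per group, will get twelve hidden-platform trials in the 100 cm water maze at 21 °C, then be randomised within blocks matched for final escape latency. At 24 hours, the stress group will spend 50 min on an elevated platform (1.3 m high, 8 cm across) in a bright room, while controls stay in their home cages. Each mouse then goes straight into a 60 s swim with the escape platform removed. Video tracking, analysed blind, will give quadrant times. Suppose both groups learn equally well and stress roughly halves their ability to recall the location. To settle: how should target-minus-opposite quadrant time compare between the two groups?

Only the stressed mice spend 50 min on the platform before swimming, so could fatigue pass for forgetting? It would have to keep them from searching the pool, and that is unlikely. Perching takes little exertion, and even a sluggish swimmer at roughly 15 cm/s covers 9 m in the probe, ample for a 1 m pool. Modest slowing also does little to how time is shared among quadrants, and the tracks will give speed anyway.

Target-minus-opposite time should therefore be clearly positive in controls and smaller in stressed mice, roughly half as large if preference scales with recall. The stressed group should still average above zero, reflecting weakened retrieval.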